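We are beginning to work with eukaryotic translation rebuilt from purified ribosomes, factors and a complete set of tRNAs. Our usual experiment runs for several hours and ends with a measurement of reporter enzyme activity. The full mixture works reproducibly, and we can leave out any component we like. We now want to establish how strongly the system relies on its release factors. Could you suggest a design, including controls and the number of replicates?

Build the experiment around a Western blot that shows how long the reporter is. You might expect omission of eRF1 and eRF3 to trap the protein on ribosomes and cut activity severalfold, but the loss can be slight. The probable explanation is that an incorrect tRNA eventually reads the stop, allowing synthesis of an extended enzyme that retains activity.

Start with a pilot that measures both size and activity. Support for this explanation comes from a single human system, and results elsewhere are inconsistent. Brief incubations, higher fidelity or a reporter that cannot tolerate a tail could give you a much larger drop.

1. Tag the reporter at its N terminus. Work out the added mass at the next in-frame stop and at the transcript end, using 0.11 kDa per codon, and pick a suitable gel.

2. Assemble the full mixture, one without either release factor, and one missing an elongation factor as a baseline. Use each for both measurements.

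3. Search the whole release-factor-free lane for heavier products. These are your main evidence, even when a normal band persists. Increase the scale if they are faint, and deplete tagged elongation factor if it disturbs migration.

4. Test the bands with RNase A. Resistance supports extra amino acids, whereas sensitivity indicates attached tRNA. Include a known stalling construct and use a neutral-pH gel.

5. Check for carryover by blotting the per-reaction amount of every cell-derived ingredient against eRF1 and eRF3 standards reaching one fiftieth of your usual dose.

6. Repeat with a different protein. Any later claim of factor independence also needs an ordinary stop that shifts in that mixture.

7. For activity, use a linear axis and about 16 × (standard deviation / difference)² independent reactions per condition. A difference equal to the pilot's standard deviation thus needs about sixteen, for 80% power at 5% significance.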